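Tracer injected beneath the developing mouse cortex is meant to identify neurons that send axons to lower brain regions. Small injections, however, miss the earliest-born group. Classing every untraced neuron as the alternative type can then turn the inferred order of birth upside down.

Antibody depletion is meant to reveal what neutrophils do. Removing nearly all of them hardly delays the breakdown of an oxidation-sensitive implant, although disabling oxidant production in these and related cells essentially stops it. Possibly the few that remain are enough.

Each inference treats a partial intervention as total, so whatever belongs to the untouched cells is attributed elsewhere.

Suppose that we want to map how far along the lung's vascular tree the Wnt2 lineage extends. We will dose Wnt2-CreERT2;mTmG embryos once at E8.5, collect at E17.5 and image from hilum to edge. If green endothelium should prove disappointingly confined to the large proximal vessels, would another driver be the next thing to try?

That step presumes that the first driver's cells have been fully surveyed. Unswitched progenitors would go on building vessels, much as surviving neutrophils may go on making oxidant, and their offspring would be misfiled like the untraced neurons. We would draw a boundary between lineages where the labelling had merely run out.

Keep the driver and test the reporter. After one pulse, two Rosa26 alleles can differ in recombination by more than an order of magnitude, through no established mechanism. Here R26R-EYFP, despite its weaker glow, marks far more cells than mTmG and reveals distal endothelium. Mate driver heterozygotes with EYFP/mTmG animals. Within several litters, compare the labelled fraction of live cells by flow cytometry, then score distal vessels in anti-GFP-stained sections. Treat even the EYFP fraction as a minimum.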